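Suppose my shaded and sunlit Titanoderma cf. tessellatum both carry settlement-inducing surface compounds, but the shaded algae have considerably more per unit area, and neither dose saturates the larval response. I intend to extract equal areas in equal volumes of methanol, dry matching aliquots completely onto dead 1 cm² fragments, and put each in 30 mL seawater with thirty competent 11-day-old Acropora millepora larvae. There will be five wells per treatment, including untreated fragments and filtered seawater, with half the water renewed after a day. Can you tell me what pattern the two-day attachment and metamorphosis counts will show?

A competent Acropora millepora larva entering a well swims, descends and probes surfaces over minutes to hours. On meeting enough inducer it attaches, then flattens into a primary polyp, usually within a day. Eleven days is well within its competent period, and two days allows the response to finish.

Methanol could disturb that behaviour, but it would have to remain in appreciable amounts. Complete drying removes it before the larva arrives, and any trace is diluted into 30 mL. Matching aliquots also give both extracts the same solvent history, so methanol cannot plausibly create their difference.

The water change could remove dissolved cue, but the larva senses it largely by contact, and poorly soluble compounds should stay on the fragment. By then many responders are already attached and committed, and both treatments undergo the same exchange.

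Attachment and metamorphosis should therefore be highest with shaded extract, lower with sunlit extract, low on untreated dead fragments and near zero in filtered seawater. Equal extracted areas preserve the shaded algae's larger dose, and the unsaturated response turns that into more settlers, mostly on or near the fragments, although not necessarily in proportion to dose.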